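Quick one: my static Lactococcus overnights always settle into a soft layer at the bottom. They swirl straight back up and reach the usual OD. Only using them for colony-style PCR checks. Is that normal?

Yes, that's completely normal. Lactococcus is nonmotile and grows in pairs and short chains, so it sinks in a static overnight. A soft layer that swirls back up and gives your usual OD is just what a healthy culture looks like.

For the PCR checks:

- Spin down about 100 µL, remove the broth and resuspend in the same volume of water, since spent medium can inhibit the reaction.
- Use about 1 µL per 25 µL reaction, because too many cells make it less reliable.
- Give it an initial 5 to 10 minutes at 95 °C to help release DNA.

If your PCRs already work, carry on as you are, and just swirl before sampling.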